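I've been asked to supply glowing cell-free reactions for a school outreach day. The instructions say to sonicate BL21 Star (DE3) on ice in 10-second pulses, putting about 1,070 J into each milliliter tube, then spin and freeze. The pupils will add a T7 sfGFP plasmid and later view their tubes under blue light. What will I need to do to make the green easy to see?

That energy bothers me, because it is double the routine 540 J/ml. I would normally skip run-off with this strain, but over-sonicated extract makes more sfGFP with it, odd as extra warming seems. I shouldn't promise myself all the lost brightness back. If I'm allowed to edit the instructions, I'll use 540 J/ml and freeze straight after clarifying. If the setting stays, I'll give the clarified lysate 1 hour at 37°C, spin it at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant for the pupils.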